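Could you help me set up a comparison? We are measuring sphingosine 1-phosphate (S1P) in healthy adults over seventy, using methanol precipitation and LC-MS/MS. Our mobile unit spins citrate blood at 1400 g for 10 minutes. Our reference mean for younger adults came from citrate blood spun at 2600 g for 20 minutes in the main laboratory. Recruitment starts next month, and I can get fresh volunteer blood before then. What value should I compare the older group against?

S1P in citrate plasma can fall and then rise as centrifugation intensifies. Removing platelets causes the large fall, but 2000 g or more for 20 minutes can bring a small rebound, possibly from tightly packed erythrocytes. Using your reference unchanged, or raising it to allow for your gentler spin, could therefore create a false age difference. Reports from different laboratories are mixed, so use this month to test your own equipment.

1. Start with platelet counts, which matter most. Spin fresh blood immediately under each protocol and count what remains. Similar settings clear platelets very differently between laboratories, and nobody knows why. If many remain, transfer the plasma and re-spin it at 15,000 g for 10 minutes before freezing. Recount, then fix your procedure.

2. Let those counts set your expectation. Predict a large excess only for platelet-rich plasma. If both preparations are platelet-poor, expect the mobile unit to read somewhat lower. Only then may you pencil in 0.9 times the reference, as an unmeasured guess.

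3. Measure the conversion. Divide each volunteer's draw between the finalized procedures and calculate d = ln(mobile/main). The factor is exp(mean(d)), with confidence limits exp(mean(d) ± t × SD(d)/√n), where n is the number of donors and t has n − 1 degrees of freedom. Multiply the younger adults' mean by this factor to get your comparison value.

4. Match the correction for citrate dilution, nominally 10%, across datasets. Do not substitute serum, which reads roughly double.

5. Use a co-eluting deuterated S1P internal standard to track ion suppression, and make calibrators in fatty-acid-free albumin.

6. If you can, measure apolipoprotein M. Expect a Spearman correlation with S1P near 0.6 in healthy people. High S1P with weak correlation suggests platelets or clotting, although kidney disease or sepsis can also weaken the correlation. A good correlation cannot exclude the hard-spin bias, so keep step 3 regardless.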